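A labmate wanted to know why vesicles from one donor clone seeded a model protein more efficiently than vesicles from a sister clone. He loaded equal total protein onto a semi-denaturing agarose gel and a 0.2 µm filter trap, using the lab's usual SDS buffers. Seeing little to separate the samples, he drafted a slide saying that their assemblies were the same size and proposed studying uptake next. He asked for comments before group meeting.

Both of his assays report mainly on large assemblies that survive SDS, so their agreement says little about small oligomers. These resolve badly in agarose, pass through the filter, and may dissociate in the buffer. He should withhold the conclusion until he has fixed the assemblies ahead of detergent, as follows.

1. Put unlysed vesicles in PBS, free of amines such as Tris. Equalize the model protein by immunoblot, because equal total protein can conceal severalfold differences in cargo.
2. Combine 10 µL with 5 µL of freshly diluted 0.015% glutaraldehyde, for 0.005% final, and hold at 37°C for 15 minutes.
3. Stop the reaction with 1 µL of 1 M Tris-HCl, pH 8.
4. Denature in SDS sample buffer and separate on a 4–12% Bis-Tris gel. Wet-transfer everything, including the top, to PVDF and immunoblot.
5. Divide each apparent mass by the monomer's to estimate subunits. Across independent preparations, compare the shares of lane signal in monomer, distinct oligomers, and heavier material.

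The essential control comes from cells with only the soluble protein. Their cross-linked vesicles can smear even when their cross-linked lysate shows no multimers, perhaps because cargo is tightly packed. He must run both, and cannot call a smear aggregation by itself. For his protein, he should adjust glutaraldehyde until test samples show oligomers while that lysate remains monomeric.

He also needs untreated loading controls, a vesicle marker, and an aliquot sonicated before fixation, where surviving bands argue against mere confinement. Cross-linked donor lysates, at 10 µg total protein, add context but may hide differences present in vesicles.

The revised slide should claim only relative patterns. Partial cross-linking underestimates size, bound partners move bands, and long resistant polymers still need his agarose gel. A causal link between small oligomers and seeding is unproven, so he should count particles to see whether one clone simply releases more.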